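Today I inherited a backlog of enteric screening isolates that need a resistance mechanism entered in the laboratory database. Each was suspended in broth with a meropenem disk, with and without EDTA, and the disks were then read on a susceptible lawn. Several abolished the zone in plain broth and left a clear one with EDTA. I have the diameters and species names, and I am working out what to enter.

Normally I would call a gain of at least 5 mm a metallo-β-lactamase, but that rule can overcall. A heavy suspension with only a chromosomal serine enzyme can degrade meropenem, and EDTA possibly stops it by harming the cells, though evidence is limited. Before assigning a class, I want carbapenem MICs, gene results and a repeat with imipenem versus imipenem-relebactam, controlled with both enzyme classes. Relebactam rescue would suggest a serine enzyme. Low MICs, negative PCR and ceftazidime-avibactam susceptibility cannot exclude a metalloenzyme, so I will keep precautions pending inhibitor tests or sequencing.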